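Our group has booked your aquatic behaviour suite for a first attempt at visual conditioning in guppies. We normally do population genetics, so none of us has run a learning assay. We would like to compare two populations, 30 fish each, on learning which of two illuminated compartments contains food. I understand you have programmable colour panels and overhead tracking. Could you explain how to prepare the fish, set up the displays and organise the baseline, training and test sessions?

Plan on about four weeks, and pilot with six spare fish first. Allow one to two weeks for acclimation at around 25 °C on a 12 hour light cycle. Match populations for sex, age and rearing, and house fish identifiably, in sight of companions. Feed mainly during sessions to keep them motivated.

Use a start box facing two compartments, each with a panel. Blue and yellow are a reasonable pair, whereas orange attracts guppies innately. Measure the light through water, vary brightness between trials, and check that tracking works under both colours.

Give two or three days of familiarisation, until fish feed in both compartments under neutral light, then record two unrewarded baseline trials with colours swapped. Assign half of each population to each rewarded colour.

Train for six trials daily over about ten days, pseudorandomising sides. Deliver a few brine shrimp only after a correct entry, so odour cannot guide choices. That is 360 trials daily, so unless you run tanks in parallel, book extra time for batches containing both populations.

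Finish with two unrewarded, two minute probes, sides swapped, scoring first choice and time in each compartment. Compare learning curves using a binomial mixed model with fish as a random effect. Record refusals separately, since shyness can masquerade as poor learning, and give hesitant fish more familiarisation.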